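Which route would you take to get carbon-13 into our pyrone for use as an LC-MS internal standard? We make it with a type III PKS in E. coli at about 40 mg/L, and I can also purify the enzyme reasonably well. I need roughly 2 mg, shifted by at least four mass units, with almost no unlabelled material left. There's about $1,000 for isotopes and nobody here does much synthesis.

I'd grow your production strain in minimal medium with uniformly labelled 99% carbon-13 glucose as the sole carbon source. It needs no synthesis and labels every carbon the cells supply, leaving essentially no unlabelled product. Labelled glucose typically costs $100 to $200 per gram, and even at a quarter of your present titre, 500 mL gives 5 mg before purification.

1. Rehearse with ordinary glucose at 4 g/L in M9 with trace metals and thiamine. Take it through purification so you know the recovered yield before ordering.

2. Adapt the cells to M9, then grow a small labelled starter and inoculate at 1:100. Leave out yeast extract, casamino acids, glycerol and citrate, and avoid ethanol stocks.

3. Grow 500 mL with 2 g of labelled glucose, induce with IPTG at an OD of about 0.6, and harvest when the rehearsal peaked. Keep enough money for a second run.

4. Extract and purify as usual, using clean glassware and a thoroughly washed column, since carryover from unlabelled preparations can spoil the batch.

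5. Determine the concentration by UV against your unlabelled standard. Inject the labelled material alone at its working concentration to check the analyte channel, and update your fragment masses for MS/MS.

If you feed a starter acid, its carbons will remain unlabelled. Two malonyl extensions still normally give four extra mass units, but check that your chosen fragment retains label.

Use the purified enzyme if the titre collapses in M9. Generate malonyl-CoA in situ from uniformly labelled malonate using MatB, ATP, magnesium and catalytic CoA, because buying enough labelled malonyl-CoA would exceed your budget. Each extension contributes two labelled carbons. Optimise at 100 µL with unlabelled malonate before scaling up.

I'd avoid feeding labelled acetate in rich medium, which gives a broad isotope distribution and leaves unlabelled product.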